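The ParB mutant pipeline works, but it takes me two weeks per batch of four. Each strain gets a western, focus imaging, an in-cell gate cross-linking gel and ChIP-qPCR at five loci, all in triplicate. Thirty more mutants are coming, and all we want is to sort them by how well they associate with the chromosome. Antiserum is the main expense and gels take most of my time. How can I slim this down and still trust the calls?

Make focus imaging your screen, since it needs neither antiserum nor gels. Image all thirty from two independent cultures, with wild type and a known diffuse mutant in every session. Score the fraction of fluorescence in foci for about 200 cells each, and sort into normal, reduced and diffuse. First check that this reproduces the ChIP ranking of your finished mutants.

Drop the cross-linking, which reports gate closure and could misrank your mutants. In B. subtilis, wild-type ParB localises well with barely any gate cross-linking, while hydrolysis mutants cross-link strongly even off DNA. Use total cell fluorescence as your expression check, and run westerns only on dim or diffuse strains, because cleaved tag can mimic a binding defect.

Keep ChIP-qPCR for borderline calls and two representatives per class, using one parS site, one flanking locus and the terminus. Include any diffuse mutant you need to call a true non-binder, since spreading mutants can lose foci yet still bind parS.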